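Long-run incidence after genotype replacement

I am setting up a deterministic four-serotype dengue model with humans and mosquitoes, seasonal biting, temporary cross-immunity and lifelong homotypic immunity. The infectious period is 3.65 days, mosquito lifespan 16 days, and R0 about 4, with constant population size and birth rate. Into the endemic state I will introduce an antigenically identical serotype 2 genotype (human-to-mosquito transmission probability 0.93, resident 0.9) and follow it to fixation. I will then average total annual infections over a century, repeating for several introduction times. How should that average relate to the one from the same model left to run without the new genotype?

Over a century, infections in your model are limited mainly by the supply of susceptible people. Each person can catch each serotype only once, and an antigenically identical genotype reopens nobody to infection. Annual incidence per serotype is therefore roughly births multiplied by (1 − 1/R0). Raising transmission probability from 0.90 to 0.93 increases the full-cycle R0 by 3.3%, from 4 to about 4.13, so the fraction ever infected with serotype 2 rises from roughly 75.0% to 75.8%. That is about 1% more serotype 2 infections and 0.3% more overall. If your R0 uses the square-root convention, the gain is smaller still. Temporary cross-immunity mostly delays other infections and barely alters this accounting.

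One concern is whether the result depends on placing the advantage in transmission probability. An equivalent increase in infectious period could slightly change the pace of replacement and the timing of outbreaks, but it would give essentially the same R0 and face the same limit from births.

Another is that seasonality and cross-immunity can produce irregular epidemics, so paired runs may diverge sharply in individual years. However, cumulative infections must balance births, deaths of susceptibles and the change in the susceptible pool. Shifted epidemics therefore mostly cancel, leaving a difference of perhaps a percent or a few, depending on where the window ends. That could hide or reverse the tiny gain in one comparison, but cannot create a large sustained change.

You should expect nearly the same century average with and without the new genotype, with an underlying increase of roughly 0.3% and small scatter in either direction across introduction times. The genotype can replace the resident completely while leaving long-run total incidence almost unchanged.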